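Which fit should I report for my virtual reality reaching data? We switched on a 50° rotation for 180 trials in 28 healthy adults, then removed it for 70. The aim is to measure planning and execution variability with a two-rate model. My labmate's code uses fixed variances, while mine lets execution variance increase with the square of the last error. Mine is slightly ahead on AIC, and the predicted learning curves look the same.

Fit a third model before choosing. Both of yours hold planning noise constant, yet noise in the fast state x_f appears to increase with its size. If so, the fixed fit overestimates execution noise and misses much of the planning noise, and yours may lead simply because it allows some extra early scatter.

Use constant execution variance, slow planning variance s², and fast planning variance s² + κ²x_f². In the Kalman filter, substitute m_f² + P_ff for x_f², using that state's predicted mean and variance. Remember that execution noise also feeds the learning update.

AIC may barely separate the candidates, so look at how successive reaches relate. Take each person's data minus their noise-free model trajectory, rather than the filter innovations. Plot lag-one autocovariance in moving 21-trial windows, averaged over people, and overlay simulations from all three fits processed the same way.

A planning fluctuation survives into the next reach, so it pushes autocovariance up after rotation onset. An execution slip gets corrected in the opposite direction, pushing it down. Your model also predicts a strong burst of variance when the rotation ends. Let these plots guide you, as the existing evidence is limited, and fast planning noise may include deliberate re-aiming.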